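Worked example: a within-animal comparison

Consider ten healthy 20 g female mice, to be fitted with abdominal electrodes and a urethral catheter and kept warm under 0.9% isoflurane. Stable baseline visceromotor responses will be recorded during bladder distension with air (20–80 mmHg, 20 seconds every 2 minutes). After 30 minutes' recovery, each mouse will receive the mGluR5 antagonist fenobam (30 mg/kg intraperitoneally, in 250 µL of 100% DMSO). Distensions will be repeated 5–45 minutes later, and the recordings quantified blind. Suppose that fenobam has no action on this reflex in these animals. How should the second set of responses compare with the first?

With an inactive drug, a stable baseline and each mouse as its own control, the obvious expectation is that the two sets of responses will overlap.

However, the second set also follows an injection of solvent. In a 20 g mouse, 250 µL of neat DMSO is 12.5 mL/kg, or roughly 14 g/kg, which is in the region of an acutely lethal intraperitoneal dose. That much DMSO irritates the peritoneum, can impair nerve conduction and causes systemic depression, which would add to the isoflurane. The reflex is very sensitive to anaesthetic depth, and recording falls just when these effects are developing. Neither blinding nor the baseline separates them from a drug effect.

The expectation of no change therefore fails. The second responses will most probably be smaller, by an unpredictable amount, and could be mistaken for fenobam analgesia. The drug should be reformulated with far less DMSO in a tolerated vehicle, and the change from baseline compared with that in mice given vehicle alone on the same schedule.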